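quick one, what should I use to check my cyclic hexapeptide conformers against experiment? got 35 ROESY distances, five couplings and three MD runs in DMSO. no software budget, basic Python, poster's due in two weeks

Use MDTraj with NumPy and Matplotlib. They're free, and a short script will do this in a day or two.

1. Load the runs, drop the first 10% or so, and match your 35 proton pairs to atom names by hand in a CSV file.
2. Get distances with compute_distances, multiplying by 10 to convert nm to Å. Average as `np.mean(r**-6, axis=0)**(-1/6)`, because short distances dominate the ROE. Treat methyls and unresolved methylenes the same way as in the experimental calibration.
3. Assuming the couplings are HN-Hα, apply a published Karplus equation to each frame, then average. Use compute_dihedrals with explicit atoms, since automatic routines can miss the ring closure. Check which angle the equation expects, especially for D-residues.
4. Score each run separately and pooled, joining the frames before averaging because ROEs reflect the whole ensemble. Distances within about 0.3 to 0.5 Å and couplings within about 1 Hz count as good agreement. If the worst misses share a residue, recheck its assignments.
5. Cluster on backbone dihedrals using their sines and cosines. For the poster, show the main conformers, calculated against experimental distances, and the five couplings.

If the runs disagree, suspect slow ring flips or trapped cis/trans amides. With two weeks, I'd show them separately beside the pooled result and call the populations preliminary. If none fits, even pooled, generate more conformers with RDKit or CREST, both free, and fit a mixture of two or three.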